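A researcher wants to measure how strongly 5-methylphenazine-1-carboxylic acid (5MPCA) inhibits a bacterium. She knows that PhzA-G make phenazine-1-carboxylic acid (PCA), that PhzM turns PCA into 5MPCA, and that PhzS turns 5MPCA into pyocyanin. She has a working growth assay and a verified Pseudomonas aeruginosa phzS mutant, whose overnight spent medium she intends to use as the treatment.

Question 1. Why might her assay say nothing about 5MPCA?

Removing an enzyme does not ensure that its substrate collects outside the cell. The mutant's overnight medium can lack appreciable 5MPCA, so normal growth could be a false negative and inhibition could come from other products. Production may require partly intact PhzS, or Pseudomonas may divert the intermediate. The evidence covers one strain background in LB, and other labs' results are mixed, so she should analyze her own supernatant.

Question 2. How should she obtain and verify the material?

She should constitutively express phzA-G, phzM and phzS frameshifted at nucleotide 998 from a low- to medium-copy plasmid in E. coli K-12. Leaving phzS out is untested. After sequencing the plasmid and transforming a fresh host, she should prepare matched empty-vector, PCA-only and intact-pathway strains.

All four are shaken overnight in LB at 30 °C. Selection sustains yield, so she keeps it if the target tolerates the antibiotic, with equal carryover throughout. She centrifuges at 7,000 × g for five minutes and filters at 0.22 µm. Aliquots mixed 1:1 with methanol go through positive-mode LC-MS, where she looks within 10 ppm of m/z 239.0815 for 5MPCA and 211.0866 for pyocyanin. The controls should lack 5MPCA. Redness alone is insufficient evidence.

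Question 3. How should she run and interpret the assay?

Having titrated dithiothreitol alone against her target, she adds it to every filtrate at 5 mM immediately before use, because reduction increases activity. She makes twofold dilutions from undiluted filtrate, expecting to need about half strength or more, and aerates well because activity is lost without oxygen. Equally diluted controls account for nutrient depletion. Any specific effect belongs to the mixture of 5MPCA and its red derivatives, called pyorubin.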